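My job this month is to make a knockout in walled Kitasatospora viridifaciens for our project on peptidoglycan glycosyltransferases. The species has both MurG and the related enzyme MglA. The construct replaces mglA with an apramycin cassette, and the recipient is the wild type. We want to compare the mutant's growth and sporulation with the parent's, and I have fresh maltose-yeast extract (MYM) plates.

Does the selection need a special medium? That matters when murG is removed and the cells must rely on MglA. Such mutants can be unrecoverable on MYM, so they are selected on high-sucrose agar first. My construct removes mglA from the wild type, however, which leaves MurG making wall precursor as before. This deletion is readily obtained on routine agar. I will select on MYM with apramycin, screen for colonies that have lost the vector backbone, confirm the deletion by PCR, and compare them with the parent on MYM.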